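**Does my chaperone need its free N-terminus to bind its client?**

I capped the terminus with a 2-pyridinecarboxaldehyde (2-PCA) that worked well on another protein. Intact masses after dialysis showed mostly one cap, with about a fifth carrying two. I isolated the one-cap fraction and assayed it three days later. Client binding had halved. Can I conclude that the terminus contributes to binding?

Map the cap by digestion and tandem mass spectrometry before concluding that, using material aged like your assay sample. Persistent double capping reveals another reactive site, which need not be lysine. Your one-cap fraction could be modified there, and some may have become uncapped while waiting.

Success on another protein guarantees neither position nor durability. Test several 2-PCAs and a triazolecarbaldehyde on this chaperone, following retention under dialysis to prevent recapping. Repeat the binding experiment with whichever leaves the most verified, singly capped N-terminal product at assay time.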